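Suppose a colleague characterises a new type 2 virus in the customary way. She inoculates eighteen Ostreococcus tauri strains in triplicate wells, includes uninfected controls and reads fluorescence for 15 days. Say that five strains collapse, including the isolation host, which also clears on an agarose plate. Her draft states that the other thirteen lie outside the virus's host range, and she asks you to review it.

The draft overstates those thirteen negatives, which show only that no lysis was detected in liquid at her dose. Weakly susceptible O. tauri strains can survive in wells yet clear in soft agarose, with up to about half of their plate positives missed. Why remains unknown. Her single plate cannot exclude this, because the formats can agree on the highly susceptible isolation host. Before stating a host range, she should spot the same lysate on all eighteen strains in 0.15% agarose, score at 7 days, and report both assays separately with their doses.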